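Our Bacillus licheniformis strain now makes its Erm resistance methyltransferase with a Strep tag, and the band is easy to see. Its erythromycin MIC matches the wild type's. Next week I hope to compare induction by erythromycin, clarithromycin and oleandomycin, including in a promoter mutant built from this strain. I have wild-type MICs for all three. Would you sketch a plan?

Before blotting, obtain MICs of all three macrolides for the wild type, Strep strain and an erm knockout in one run. Tagging can reduce resistance unevenly among analogues, and only testing will show whether it does for Erm.

Work out wild-type/Strep and Strep/knockout for each drug. A severalfold cost is acceptable if the Strep strain always stays far above the knockout. If it does not, retag.

Take doses from the Strep strain's MICs to avoid arresting growth, and compare your promoter mutant with that strain so that the tag's effect is not blamed on the promoter.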